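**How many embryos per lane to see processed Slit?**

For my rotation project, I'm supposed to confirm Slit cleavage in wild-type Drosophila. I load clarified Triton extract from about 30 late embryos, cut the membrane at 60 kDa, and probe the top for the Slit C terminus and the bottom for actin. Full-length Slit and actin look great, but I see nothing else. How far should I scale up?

**Best answer**

Loading more is the standard response, but it cannot recover a fragment left in the pellet, and your cut may hide one too. Slit's C-terminal product can run near 80 kDa in untreated extracts, yet elsewhere it is seldom seen until collagenase exposes it near 40 kDa. This difference between labs is unresolved, so check your own material.

Start with an uncut membrane, and probe a duplicate for the N terminus. A band around 150 kDa there indicates cleavage even without its partner.

If both C-terminal positions stay empty, try hot SDS on the insoluble material. Then gently Dounce about 75 embryos in 500 µL of M3, collect the cells at 4,000 × g, and blot the medium. Give the washed cells 20 minutes at room temperature in 20 µL of PBS plus 2 µL of type VII collagenase (10 mg/mL). Run the supernatant and pellet beside a mock digest and enzyme-treated soluble Slit.

A fragment found only in the cell digest points toward matrix retention. Your present blot cannot say how much Slit is cleaved.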